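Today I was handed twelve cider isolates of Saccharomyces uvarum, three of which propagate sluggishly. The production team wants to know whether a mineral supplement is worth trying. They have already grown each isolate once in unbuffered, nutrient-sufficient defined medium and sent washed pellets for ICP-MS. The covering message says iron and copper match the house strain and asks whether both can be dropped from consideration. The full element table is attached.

A quick yes would mistake normal metal content for working uptake. In S. cerevisiae, broken high-affinity iron uptake can leave Fe, Cu, Co, Mn and Zn looking ordinary while molybdenum climbs. I need to open the Mo column.

That pattern comes from a single screen in synthetic medium, and I can't assume it holds in this relative. First I'll check that our medium has enough molybdate to quantify in pellets. Then I'll limit the house strain for iron, with S. cerevisiae fet3Δ, ftr1Δ, ctr1Δ and their parent in normal medium alongside. I'll examine Mo, Fe and Cu using our harvest time and washes. If Mo doesn't rise in the limited house strain, I won't rely on it.

One culture each is too few, so I'll grow four. I want Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd if the recipe supplies them. After correcting for biomass and plate, I'll take Z = (isolate value − house-strain median) / robust standard deviation, using plenty of reference cultures.

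I'll flag Mo above roughly 3.5, and also Fe or Cu below −3.5, since other labs find those metals reduced when uptake is impaired. Control recovery and the false discovery rate will settle the final cutoffs.

If Mo is high, my first hypothesis is iron deficiency, possibly because too little copper reaches the iron uptake system. My main alternative is damaged mitochondria, especially if K and Mn are down, though normal values won't exclude it. Low Mg, P and Co would send me toward the vacuolar ATPase.

Before recommending anything, I'll measure growth with an iron chelator and iron-regulon expression, and see whether iron or copper restores growth and Mo. I'll also plate on glycerol with and without each supplement and note spent-medium pH. Normal Mo wouldn't clear the three slow isolates, so they get these tests regardless. For now, both metals stay under consideration.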